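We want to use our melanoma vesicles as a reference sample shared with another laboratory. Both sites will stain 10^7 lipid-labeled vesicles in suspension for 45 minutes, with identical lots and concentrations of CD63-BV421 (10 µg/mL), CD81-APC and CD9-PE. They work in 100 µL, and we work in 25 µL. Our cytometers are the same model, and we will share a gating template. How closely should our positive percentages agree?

Your protocols match in reagent concentration but differ in scale. It is easy to assume that scale is irrelevant once a label is in excess. However, a smaller reaction with the same amount of sample is more crowded and holds less label per particle, and whether that matters has to be learned target by target.

For these vesicles and antibodies, expect agreement on CD81 and CD9, and expect your CD63 percentage to be about a quarter of theirs. That selectivity couldn't be worked out from first principles, and its cause remains open. With two markers agreeing, you might blame your violet laser or decide that the reference is unstable, and spend weeks on the wrong problem.

Staining volume and vesicle number both belong in the shared protocol, specified for each antibody. Have both sites begin CD63 with 10^7 vesicles in 100 µL at 10 µg/mL, which is 1,000 ng per tube. Going to 20 µg/mL in your present volume is unlikely to close the gap. If cost matters, try 2.5 × 10^6 vesicles in 25 µL, and accept it only if it agrees with the larger reaction. Even 100 µL may not label CD63 completely, so before assigning any reference value, check whether fewer vesicles, more volume or more antibody raises it.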